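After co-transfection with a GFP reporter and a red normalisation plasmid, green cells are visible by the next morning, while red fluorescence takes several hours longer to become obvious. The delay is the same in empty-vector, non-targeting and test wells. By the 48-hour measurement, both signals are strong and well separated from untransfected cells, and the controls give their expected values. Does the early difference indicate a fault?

No, this is normal. Many red fluorescent proteins mature more slowly than EGFP, so they take longer to become fluorescent after being made. Red can also look fainter because of its brightness, the microscope's filters or a smaller amount of plasmid, which delays the point at which you notice it.

The lag is the same in empty-vector, non-targeting and test wells, so it isn't an effect of your test constructs. Both signals are strong when you measure them and the controls behave, so carry on with the 48-hour reading and keep the timing consistent between runs.

If you check transfection the next morning, judge it by green in the control wells. The lag would only matter if you moved to a much earlier readout, in which case a short time course would show when the green to red ratio becomes reliable.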